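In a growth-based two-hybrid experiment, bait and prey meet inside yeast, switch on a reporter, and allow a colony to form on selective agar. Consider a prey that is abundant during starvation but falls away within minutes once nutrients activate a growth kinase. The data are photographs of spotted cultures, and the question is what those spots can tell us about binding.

A colony requires both bait–prey complexes and cell division. Prey abundance is roughly its synthesis rate divided by its degradation rate constant, so rapid proteasomal clearance can erase the signal despite good affinity. Inhibiting the kinase restores prey but sacrifices division. Therefore, inhibit the proteasome itself, using agar with 75 µM MG-132, 0.5% DMSO and 0.003% SDS for uptake. After three days at 30°C, compare selective growth against a negative prey and DMSO/SDS-only plates. Support for this dose is slim, so verify prey accumulation by immunoblot and confirm binding independently.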